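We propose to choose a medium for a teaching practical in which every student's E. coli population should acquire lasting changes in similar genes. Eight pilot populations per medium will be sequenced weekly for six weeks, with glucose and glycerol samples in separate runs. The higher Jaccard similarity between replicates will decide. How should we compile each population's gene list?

Review. The candidates could differ in debris that enters the deciding score, and a ranking then partly measures debris. Heat-set legume gels, for example, can test soft probably because they contain bubbles, even when their protein network is sound.

Here the debris is short-lived variants and calling errors. If one run or medium yields more, its private genes will swell the Jaccard denominator, and you could reject the better medium.

Mutations detected in only one week can create such a difference despite frequency cutoffs or correction for chance overlap. Count the weeks in which each mutation appears within a population, then assign genes. Compare the media with all mutations and with those found at least twice. Report both, and choose using the latter.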